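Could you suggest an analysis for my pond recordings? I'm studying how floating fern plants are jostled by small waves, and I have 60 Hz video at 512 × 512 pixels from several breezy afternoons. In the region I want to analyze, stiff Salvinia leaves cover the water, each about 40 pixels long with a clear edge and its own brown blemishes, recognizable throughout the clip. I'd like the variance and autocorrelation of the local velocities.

Ordinary Kanade-Lucas-Tomasi tracking should suit this. With pond footage, I first ask what the tracker will actually see. Bare ripples look alike and keep deforming, which can cause false jumps and calls for a very wide window, a single pyramid level and a lenient error limit. Your region is covered by stiff, individually recognizable leaves, so that cause is absent. A huge window would just blend the movements of different plants.

1. Keep the default 31 × 31 window and three pyramid levels, and set the forward-backward threshold to 0.25 pixels.

2. Find minimum-eigenvalue features on the leaves at the midpoint of each interval. Track 32 frames forward and backward, and repeat over many intervals.

3. Play the tracks over the video as a routine check that the points stay on their leaves.

4. Take v(t) = x(t+1) − x(t), remove the mean across all tracks in the clip, and calculate your variance and autocorrelation.

When you estimate uncertainty, remember that points on the same plant do not count as independent measurements.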